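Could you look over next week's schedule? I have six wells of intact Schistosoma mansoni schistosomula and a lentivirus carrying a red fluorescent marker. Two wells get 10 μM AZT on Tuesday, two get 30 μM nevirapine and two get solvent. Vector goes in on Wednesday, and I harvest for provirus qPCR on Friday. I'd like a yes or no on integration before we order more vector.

Expect all six wells to read roughly alike even if integration succeeds. Limited evidence indicates that these larvae can keep their full signal under antiretrovirals, including nevirapine, which requires no activation. Make those wells exploratory.

Instead, compare active, DNase-treated vector with an identical dose heated at 65°C for two hours, and sequence vector–genome junctions. Answer yes if heating reduces the signal to background and you find the vector's terminal CA joined directly to uniquely mapped worm DNA. Otherwise, suspect leftover plasmid or unintegrated DNA.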